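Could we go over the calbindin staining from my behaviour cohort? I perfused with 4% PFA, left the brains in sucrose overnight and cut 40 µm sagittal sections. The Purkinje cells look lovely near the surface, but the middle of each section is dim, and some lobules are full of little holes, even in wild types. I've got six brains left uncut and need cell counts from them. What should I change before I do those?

The holes are most likely ice damage from incomplete cryoprotection, and the dim middle is poor antibody penetration.

1. Leave the brains in 30% sucrose at 4°C until they sink, usually two to three days. If already frozen, their holes won't reverse.
2. Blot, then freeze quickly in isopentane on dry ice. Alternatively, cut unfrozen brains on a vibratome.
3. Stain free-floating with 0.3% Triton X-100 throughout, giving the primary 48 to 72 hours at 4°C with rocking and the secondary overnight.
4. Check a z-stack from spare sections first. If the middle stays dim, try more primary or 25 µm sections. If DAPI fades too, suspect the imaging and mountant.

Take one wild type through before committing the rest, then count blind in matched lobules.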